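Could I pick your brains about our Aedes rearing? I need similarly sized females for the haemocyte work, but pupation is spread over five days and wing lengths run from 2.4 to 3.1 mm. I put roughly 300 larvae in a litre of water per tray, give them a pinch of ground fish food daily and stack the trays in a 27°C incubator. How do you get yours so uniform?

Uneven feeding is my best bet, made worse by crowding. A pinch can be too much for first instars and far too little for fourths, so the early larvae pull ahead. Staggered hatching and temperature differences between trays come next. Assuming these are Aedes aegypti, I'd do the following.

1. Hatch eggs of similar age in deoxygenated water, boiled and cooled in a sealed jar, and keep only larvae that hatch within two to four hours.

2. Count 150 to 200 first instars into each litre, using identical trays with water about 2 cm deep.

3. Dispense weighed food as a well-mixed slurry. Start at about 0.1 mg per larva daily for two days, then 0.3 mg, then 0.5 to 0.8 mg, reducing it as pupae appear. Feed more if it vanishes within hours, and less if the water turns cloudy or scummy.

4. Leave gaps between trays, cover them loosely and rotate their positions daily. Top up with water at 27°C, and measure the water temperature at the top and bottom of the stack.

5. Collect pupae daily and use females from the peak two days. Males pupate a day or so earlier, so some of your spread is normal.

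To find the main cause, record pupation and female wing length by tray. Mixed instars by day two suggest staggered hatching, a spread that widens later suggests competition for food, and differences that follow shelf position suggest temperature. Check that your wing measurements exclude males, which are smaller.

Aim for most pupation within two to three days and most female wings within about 0.15 mm of the mean. If the spread persists, drop to 100 larvae per litre or select female pupae by size. Either way, keep a wing from each experimental female, measured from alular notch to tip without the fringe, so you can include size as a covariate in the haemocyte analysis.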